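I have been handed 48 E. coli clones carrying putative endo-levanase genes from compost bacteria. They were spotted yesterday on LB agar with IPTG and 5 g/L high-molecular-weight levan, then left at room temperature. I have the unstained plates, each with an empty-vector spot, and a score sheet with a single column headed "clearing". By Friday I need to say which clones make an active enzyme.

That sheet needs a second column. Partly digested levan can make agar cloudier, so a very active clone could sit in a wide turbid halo and be marked negative. The likely progression is unchanged, then turbid, then clear. I will record turbid and clear zones separately against the empty vector and keep clones showing either.

Appearance only gives me candidates, so I will confirm them by thin-layer chromatography. I need plugs from under the growth, each zone, its border, distant agar and the control. After melting them at 100°C, I will spot 0.5 µL on silica beside levan, fructose, sucrose, 1-kestose and nystose. The plate gets two runs in chloroform, methanol and water (90:65:15) in the hood, a dip in water-saturated butanol with 3% urea and 1 M phosphoric acid, and 10 minutes at 120°C.

Intact levan stays at the origin. An oligosaccharide ladder missing from distant and control plugs supports endo-cleavage. Evidence for the cloudy appearance is narrow, so I will check one plate this way before scoring the rest.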